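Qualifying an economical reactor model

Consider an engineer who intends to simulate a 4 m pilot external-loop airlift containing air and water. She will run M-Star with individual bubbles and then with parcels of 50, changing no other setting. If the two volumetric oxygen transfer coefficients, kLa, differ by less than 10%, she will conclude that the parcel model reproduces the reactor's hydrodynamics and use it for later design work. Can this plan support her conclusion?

A quick pass on this test would approve a model whose liquid circulates at about half the reference speed. The parcels raise kLa by only some 5%, comfortably inside her tolerance, so the plan cannot establish that the flow is preserved.

The lost speed comes from the way force is returned to the liquid:

Parcel force = N^n × single-bubble force.

Here N counts the bubbles in a parcel, and n is the third-law coupling exponent. M-Star uses 0.5 unless told otherwise, so a parcel carries the gas of fifty bubbles but exerts the force of about seven.

Oxygen transfer conceals this because kLa is the product of two terms. The Higbie coefficient kL is almost unaffected, and the interfacial area increases, probably because bubbles linger in the slower loop.

A sound qualification has four stages. First, record time-averaged liquid velocity as well as kLa in both planned runs, giving each its own tolerance. Second, repeat the parcel case with n = 1 as the only change. A distinct rise in velocity identifies the exponent as the restriction, and in a pilot airlift the mean comes back almost exactly to the individual-bubble value.

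Third, use kLa to limit parcel size. At full coupling, velocity is preserved from 50 to 300 bubbles per parcel, but the kLa deficit grows from a few percent to more than a tenth. Fourth, compare both outputs with physical measurements where they exist. These decide realism, as weakened coupling may partly stand in for real swarm effects.

Later work at industrial scale needs its own qualification, because the factor of two may not carry over and n = 1 can be unstable. If it is, use 0.9 without counting on full recovery.

For the pilot model, the engineer should keep parcels of 50, set n to 1, and require velocity and kLa each to pass.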